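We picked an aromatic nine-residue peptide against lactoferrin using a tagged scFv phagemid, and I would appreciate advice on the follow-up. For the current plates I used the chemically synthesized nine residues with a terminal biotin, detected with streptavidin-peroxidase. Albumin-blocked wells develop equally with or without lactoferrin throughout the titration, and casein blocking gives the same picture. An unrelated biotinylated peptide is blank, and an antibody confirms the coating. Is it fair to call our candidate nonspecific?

Yes, under these assay conditions. On phage, a short aromatic peptide can look falsely sticky in combination with a long tagged linker, which calls for retesting on a three-alanine spacer. Your plates contain synthetic peptide, however, so that linker is absent and recloning would not explain the signal.

Take the result at face value and move to your next candidates, titrating each on lactoferrin and blocker-only wells with the same controls. If you need to know what this one sticks to, compare bare and blocked plastic, with and without detergent.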